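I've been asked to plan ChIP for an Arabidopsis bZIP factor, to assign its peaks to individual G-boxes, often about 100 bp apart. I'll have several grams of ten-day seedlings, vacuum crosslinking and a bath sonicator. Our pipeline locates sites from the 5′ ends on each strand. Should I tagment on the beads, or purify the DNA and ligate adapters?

My first instinct is that an enzyme cutting near the protein must tighten the map. But the pipeline needs more than nearby ends. It needs to know which side of the target each end is on. If I subdivide something already captured, and the outer pieces come along, I lose that information however close the cuts are.

With sonication alone, a fragment recovered through my factor spans its crosslink, so forward starts lie left and reverse starts lie right. With yeast factors, on-bead Tn5 scrambles that arrangement, probably by keeping cleaved DNA together through the washes. The inserts come out longer too. That evidence covers few factors, so for plants it is a suspicion, and I can't put a number on the error. Still, I risk crediting the wrong G-box, and I have no shortage of tissue to justify it.

I'll ligate, then, since tagmentation is likely to cost resolution. I'll sonicate short, elute, reverse crosslinks and purify before end repair, A-tailing and T4 ligation. In the pilot I'll tagment one aliquot as well. Around isolated G-boxes, I'll calculate the background-subtracted fraction of ends on their expected side, where 0.5 means fully mixed. The ligated library should approach 1. Its summit-to-motif distances and replicate agreement will tell me which neighbouring boxes I can separate and which I must leave unresolved.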